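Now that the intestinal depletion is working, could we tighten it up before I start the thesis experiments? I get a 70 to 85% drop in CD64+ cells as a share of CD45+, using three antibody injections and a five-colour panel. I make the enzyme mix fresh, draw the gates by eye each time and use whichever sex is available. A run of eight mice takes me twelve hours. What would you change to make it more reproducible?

The biggest improvement would be to measure absolute CD64+ cells per gram or centimetre of gut with counting beads. Your 70 to 85% drop is already reasonably consistent, but a share of CD45+ also moves whenever other leukocytes change. I'd leave the three injections alone and fix the dose, timing and harvest interval.

Next, use a saved gating template, set with fluorescence minus one controls and applied blind, and standardise the cytometer with beads. Make sure the panel includes a viability dye. If you can add Ly6C and MHCII, they will separate incoming monocytes from mature macrophages.

Freeze single-use aliquots of concentrated enzymes from one lot and dilute them on the day. Always take the same gut segment, remove Peyer's patches if it's small intestine, and keep the EDTA washes and digestion timed. Either use one sex or, preferably, balance both across groups, with age-matched littermates and both treatments in each cage and run.

Twelve hours is long enough for sample order to matter. Run four to six mice at a time or recruit a helper, alternating treated and control samples. You can also fix after staining and acquire the next morning, once you've checked that your fluorophores tolerate it. Do one small run with the final protocol, then lock it and use that variability to set your group sizes.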